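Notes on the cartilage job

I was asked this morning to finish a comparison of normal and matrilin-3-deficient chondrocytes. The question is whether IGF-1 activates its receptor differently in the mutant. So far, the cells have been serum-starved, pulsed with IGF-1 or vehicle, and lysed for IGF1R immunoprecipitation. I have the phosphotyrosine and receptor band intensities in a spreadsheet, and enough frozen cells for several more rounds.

A whole-cell precipitate counts receptors wherever they were, although added IGF-1 could reach only the exposed ones. Without matrilin-3, the exposed share might differ even if expression doesn't. My spreadsheet therefore can't separate receptor availability from responsiveness.

I need to thaw cells and pair every new stimulation with untreated companion dishes. Labeling after IGF-1 could miss receptors that had already moved inside. I'll tag the intact companions with sulfo-NHS-biotin on ice, quench, lyse and recover the tagged proteins on streptavidin beads. Unlabeled cells and a cytosolic marker will reveal nonspecific capture or leakage.

Each round gives me three mutant-to-normal ratios: R for phospho/total after subtracting vehicle, T for input IGF1R, and S for bead-bound IGF1R over transferrin receptor, assuming that control proves stable. I'll calculate R × T/S round by round and report its average alongside R and S.

I shouldn't guess the direction, since the precedent is slim and involves a different receptor. If something shifts, I'll try re-expressing matrilin-3. I'll also blot for phospho-AKT, because stronger activation per exposed receptor needn't mean more signaling overall.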